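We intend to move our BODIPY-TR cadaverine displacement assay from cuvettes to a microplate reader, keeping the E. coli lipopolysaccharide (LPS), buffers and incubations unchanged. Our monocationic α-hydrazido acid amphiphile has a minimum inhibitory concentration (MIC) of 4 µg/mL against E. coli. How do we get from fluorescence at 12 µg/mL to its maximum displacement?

Calling that reading the maximum could understate binding. Displacement raises fluorescence F above the LPS-plus-probe baseline F0, so, with colistin giving Fref, response = 100 × (F − F0)/(Fref − F0). This tracks displacement only while further displacement raises F. With these amphiphiles, F climbs until about the MIC and then falls, so one response can correspond to two doses. You must therefore locate the rising branch. Titrate from 0.5 to 16 µg/mL with and without LPS, and work below any peak. If LPS-free wells also dim, lower the doses or change assay.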